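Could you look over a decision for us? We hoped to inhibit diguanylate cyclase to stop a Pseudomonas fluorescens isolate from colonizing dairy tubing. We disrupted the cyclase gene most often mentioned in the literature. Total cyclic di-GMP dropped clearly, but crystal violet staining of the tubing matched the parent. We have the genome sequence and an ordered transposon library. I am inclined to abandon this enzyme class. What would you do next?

Keep the class for now. Your mutant identifies a supplier of bulk cyclic di-GMP, but a cyclase contributing very little could control attachment. Search the genome by protein similarity and pull a mutant for every copy. Measure the nucleotide and biofilm separately, keeping mutants whose nucleotide level looks normal. If none loses biofilm, combine mutations to test redundancy. Confirm any hit by complementation, and reject the class only once all copies are covered. Findings on such division of labor vary between labs, so let this panel settle it for your isolate.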